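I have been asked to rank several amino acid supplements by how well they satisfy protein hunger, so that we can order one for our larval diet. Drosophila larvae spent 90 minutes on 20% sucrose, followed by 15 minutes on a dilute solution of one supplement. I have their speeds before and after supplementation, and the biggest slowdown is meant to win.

Larvae coming off sugar this concentrated are thirsty, and a quarter of an hour on water alone returns their crawling to about normal. Every supplement here came in water, so even a useless one could look excellent. I need a plain-water group with identical timing and brief rinses, plus fed and sucrose-only references. Any slowing that water matches earns a supplement no credit. I will then test appetite in its own right, basing the order on how far each product lowers subsequent yeast intake relative to water.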